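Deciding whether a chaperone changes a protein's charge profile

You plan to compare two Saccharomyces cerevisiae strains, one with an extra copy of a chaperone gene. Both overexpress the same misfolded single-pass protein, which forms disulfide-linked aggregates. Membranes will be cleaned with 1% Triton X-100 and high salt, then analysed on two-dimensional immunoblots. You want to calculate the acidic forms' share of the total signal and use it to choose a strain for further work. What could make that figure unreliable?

The main risk is that the blots will represent very little of the target. The planned Triton washes turn aggregates like these into bigger ones that withstand reducing urea buffer and end up in the last pellet. Any spots then come from the fraction that happened to dissolve, which need not represent the whole. Normal yeast proteins still dissolve, so a good overall spot pattern gives no warning, and normalizing to it corrects nothing.

Change the preparation for both strains as follows.

1. Collect fresh membranes without detergent, and put aside an input aliquot from each culture.

2. Remove the washes from the protocol. This matters most, since aggregates in unwashed membranes go almost entirely into solution. If the added host protein is unacceptable, rinse only with 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.

3. Extract straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Check that the DTT has been added, as the cross-linked protein needs it to dissolve.

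4. Clarify at 20°C for 45 minutes at 16,000 × g, saving the sediment.

5. Run equal proportions of input, extract, sediment and any rinses in reducing SDS buffer, and probe for the target. Most of it should be in the extract for each strain.

6. Focus a trial portion and confirm that it gives distinct spots, which solubility alone does not ensure.

If some samples have already been through Triton, 4% SDS or 6 M guanidine hydrochloride will dissolve them when reductant is included. Those solutions cannot go directly onto a focusing strip, so replace the samples with new membrane preparations.

With recovery and resolution confirmed, define the same acidic region on every unsaturated blot. Divide its signal by the summed signal of all target spots, and choose between the strains using that fraction across independent cultures.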